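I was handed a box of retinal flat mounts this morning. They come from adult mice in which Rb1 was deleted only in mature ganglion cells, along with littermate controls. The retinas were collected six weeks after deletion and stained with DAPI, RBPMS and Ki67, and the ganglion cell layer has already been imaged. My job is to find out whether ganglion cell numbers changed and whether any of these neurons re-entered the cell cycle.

Could I be counting something else? In RB1-deficient human organoids, dividing cone precursors carry ganglion markers such as SNCG, so I would need a cone marker in the same cell to exclude them. Here, though, only mature mouse ganglion cells lost Rb1. The cones are untouched, so that population has no source. I will count RBPMS-positive cells per square millimeter at matched distances from the optic disc, blind to genotype. Then I will divide those with Ki67-positive nuclei by all RBPMS-positive cells and compare the groups, using one value per mouse.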